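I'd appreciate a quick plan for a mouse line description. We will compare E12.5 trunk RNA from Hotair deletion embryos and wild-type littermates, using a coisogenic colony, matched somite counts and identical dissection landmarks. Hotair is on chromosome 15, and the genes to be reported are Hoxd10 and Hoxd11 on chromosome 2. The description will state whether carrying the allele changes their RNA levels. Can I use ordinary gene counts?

Yes, ordinary counts answer this question. Deleting a noncoding locus can complicate interpretation when lengthened transcripts run into a nearby gene, as they do at Hoxc11 with the two-exon Hotair deletion, and that gene's change is taken for lost regulation. Your genes lie on another chromosome, where no transcript extending from the deletion can reach them. Your claim also concerns what the allele does, which holds whatever the mechanism.

1. Use individual embryos as biological replicates, and keep the staging, dissection and background controls you describe.
2. Balance genotypes across extraction and library batches, and record sex and litter.
3. Align the reads and count those assigned uniquely to annotated genes.
4. Normalize across the full gene table and fit a standard differential expression model, including litter or batch where appropriate.
5. Extract the fold changes, confidence intervals and adjusted P values for Hoxd10 and Hoxd11.

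Go ahead with your usual pipeline, and present those estimates as the effect of the deletion allele in E12.5 trunk.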